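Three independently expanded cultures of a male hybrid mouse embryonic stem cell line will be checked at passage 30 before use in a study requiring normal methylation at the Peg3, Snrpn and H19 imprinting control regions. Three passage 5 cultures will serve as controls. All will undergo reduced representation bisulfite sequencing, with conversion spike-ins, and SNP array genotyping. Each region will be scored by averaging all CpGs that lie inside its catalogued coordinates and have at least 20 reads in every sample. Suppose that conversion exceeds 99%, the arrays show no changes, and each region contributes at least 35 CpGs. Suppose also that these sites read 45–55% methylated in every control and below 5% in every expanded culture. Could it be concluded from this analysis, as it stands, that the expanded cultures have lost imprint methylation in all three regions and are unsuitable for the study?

A fall from about half methylated to below 5% is what I would expect if the methylated parental allele had lost its mark. Could the chemistry produce it? Incomplete conversion makes unmethylated cytosines look methylated, which is the wrong direction, and the spike-ins exclude it anyway. Unwanted conversion of methylated cytosines is far too infrequent under ordinary conditions to erase the signal in three cultures while sparing the controls.

Reduced representation sequencing sees only part of the genome, but it favours CpG-rich DNA such as these control regions, and its usual enzyme, MspI, cuts regardless of CpG methylation. The same sites are scored in every sample, so shifting coverage cannot create the difference. Catalogued boundaries might include irrelevant flanking sequence, yet these particular sites read 45–55% in every control, as imprinted sites should. With at least 35 CpGs per region and 20 reads per site, sampling error is not a credible explanation either.

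Loss of the methylated chromosome copy, or its replacement by the other parent's copy, could also give a low reading. In a hybrid line, the parental chromosomes are distinguishable, so the arrays should reveal such changes. A tiny deletion might escape them, but it would have to occur at three separate loci, and the cells would still be unsuitable.

I have not assigned reads to parental alleles. That would matter if I wanted to prove that a value of 50% represented correct imprinting. Below 5% overall, however, neither of two equally represented alleles can be more than about 10% methylated. Nor do I need to know whether the loss is confined to imprints or reflects wider demethylation in culture, since either fails the study's requirement. Agreement among three independent expansions makes a single culture accident unlikely.

I would conclude with high confidence, from the analysis as it stands, that the expanded cultures have lost imprint methylation at Peg3, Snrpn and H19. They should be excluded from the study, and no further assay is needed to decide that.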